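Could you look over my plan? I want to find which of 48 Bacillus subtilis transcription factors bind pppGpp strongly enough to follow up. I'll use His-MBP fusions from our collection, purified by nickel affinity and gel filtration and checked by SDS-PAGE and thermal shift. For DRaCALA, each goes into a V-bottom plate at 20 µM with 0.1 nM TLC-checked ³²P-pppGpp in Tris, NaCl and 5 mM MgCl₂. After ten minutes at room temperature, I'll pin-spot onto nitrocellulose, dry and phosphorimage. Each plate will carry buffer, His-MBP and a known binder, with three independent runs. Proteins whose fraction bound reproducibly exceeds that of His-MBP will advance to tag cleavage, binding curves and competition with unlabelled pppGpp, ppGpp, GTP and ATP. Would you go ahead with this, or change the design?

DRaCALA depends on protein sticking where it lands on nitrocellulose while free ligand travels outward with the liquid. Small transcription factors might vary in retention, but the large MBP partner should make immobilisation dependable, and pppGpp is small, soluble and mobile. There is no wash step, so rapidly dissociating complexes are less vulnerable than in conventional filter binding.

The concentrations also suit your question. With protein in vast excess, the bound fraction depends on affinity and active protein concentration. As a rough guide, 20 µM protein would bind two thirds of the tracer at a Kd of 10 µM and a sixth at 100 µM. Millimolar interactions could be missed, which is acceptable when you are selecting binders strong enough to pursue. A partly inactive preparation would reduce sensitivity, but gel filtration and thermal shift guard against gross misfolding.

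Transcription factors often have basic surfaces that could attract such a highly phosphorylated ligand nonspecifically. Salt and magnesium should temper this, and your later competition with GTP and ATP tests specificity directly. Contaminating E. coli proteins could bind or hydrolyse the tracer, but two purification steps, a short incubation and the His-MBP control make that a limited risk, especially as a trace binder would struggle to sustain convincing binding curves. Copurifying nucleic acid might mask a site, although gel filtration should remove or expose much of it. MBP could likewise obstruct an occasional site, and some factors may require DNA or a partner. Those possibilities limit what a negative means without undermining the hits, which you will retest after tag cleavage.

I would go ahead as planned. I am fairly confident that the assay suits these proteins and this ligand, and the known binder on every plate will reveal a general failure. The main remaining risk is missing a weak or context-dependent interaction, so a negative would mean that no binding was detected under these conditions, which is sufficient for choosing candidates.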